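In visuomotor rotation experiments, interleaved no-feedback "reach straight to the target" probes are often treated as a pure measure of implicit adaptation. Reading a faster rise on second exposure as implicit savings is unsafe. Probes can show a small early gain even when the final aftereffect shrinks, though that gain rests on marginal and retrospective evidence. In adult reaching, second-exposure aftereffects are smaller after washout with feedback, by roughly 3–5°. Overall savings on rotation trials remains real.

Compare exposures without trial-by-trial switching, using aim reports or clamped feedback. One workable design uses four targets, with one reach to each per cycle. After 10 no-feedback and 10 veridical baseline cycles, clamp the cursor 15° off target for 100 cycles, telling participants to ignore it and reach straight. Follow with 10 no-feedback aftereffect cycles, which reveal decreases that probes can miss but cannot measure early learning rate. Wash out for 60 cycles, reversing the clamp until median hand direction stays within 5° of the target for six cycles, then giving at least 30 veridical cycles. Repeat the clamp and aftereffect blocks with matched pauses. Compare cycles 3–7, the last ten and the first aftereffect cycle.

Washout feedback itself suppresses later adaptation, and extended veridical practice weakens even a first exposure. Before attributing smaller relearning to prior exposure, compare it with a first-exposure control given matched veridical practice, using another group or distant targets. No-feedback washout produces almost no attenuation but leaves residual adaptation.

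A possible explanation for the early probe gain is that participants sometimes fail to drop their aim, which is larger early in relearning. Alternatively, the gain could reflect residual adaptation or savings in another implicit process. Clamps measure recalibration either way, but they do not remove residual adaptation and could miss other implicit savings.

In existing data, hand angle that stays above baseline or rebounds after breaks late in washout indicates residual adaptation, which can mimic savings. Single early probes near the rotation-trial angle suggest lapses, but their absence does not show that the gain is implicit.

The probe concern applies to tasks that alternate aiming and probing, such as a cued 45° rotation. Treat other probe frequencies and rotation sizes as unvalidated. Smaller aftereffects follow feedback washout with both rotations and clamps, in the laboratory and online.

By default, compare exposures with clamps or aim reports, end each with an aftereffect block, and include a first-exposure control with matched veridical practice.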